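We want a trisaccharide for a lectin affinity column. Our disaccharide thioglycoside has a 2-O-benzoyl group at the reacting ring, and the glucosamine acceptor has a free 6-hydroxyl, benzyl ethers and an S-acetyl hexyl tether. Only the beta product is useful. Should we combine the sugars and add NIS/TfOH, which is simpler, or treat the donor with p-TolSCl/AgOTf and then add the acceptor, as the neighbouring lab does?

Most people would ask about anomeric control, but your participating benzoate should favour beta either way.

The real difference is whether a bystander group is present while the activator is still live. If that group resembles the activator's target, it may be attacked as well. If it arrives after the activator is spent, it escapes that exposure.

Your bystander is the tether's thioester, which shares sulfur with the thioglycoside. In the first method it meets fresh promoter, and you could get almost no ligand for your column. Attack at the thioester is the probable reason, although it is unproven and the evidence covers few substrates.

Take the second method, which can give around 70%. The benefit lies in the order, since p-TolSCl/AgOTf can fail just as NIS/TfOH does when the thioester is already present. Cool the dried donor in dichloromethane to −78 °C, and add 3 equivalents of AgOTf followed by 1.0 of p-TolSCl, with no extra for luck. Wait until TLC shows the donor consumed, usually within ten minutes. If colour or donor lingers, check your reagents before going further. Only then add 0.9 equivalent of acceptor and warm to −20 °C over an hour. Do this on a small portion first, and verify the product's mass and intact thioester.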